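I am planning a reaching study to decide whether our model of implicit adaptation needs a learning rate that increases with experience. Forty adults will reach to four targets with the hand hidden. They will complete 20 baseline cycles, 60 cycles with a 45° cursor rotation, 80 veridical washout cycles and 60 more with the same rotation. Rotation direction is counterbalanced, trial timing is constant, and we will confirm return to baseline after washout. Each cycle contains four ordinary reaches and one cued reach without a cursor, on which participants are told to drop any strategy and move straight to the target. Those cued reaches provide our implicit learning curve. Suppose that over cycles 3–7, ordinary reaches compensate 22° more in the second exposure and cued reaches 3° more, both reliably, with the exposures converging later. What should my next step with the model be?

A reliable 3° gain would matter to your model if it belongs to the implicit process, so what else could put it into the cued reaches? Leftover adaptation is unlikely after 80 washout cycles and a confirmed return to baseline. Constant timing gives adaptation the same opportunity to decay in both exposures, and counterbalancing takes care of a fixed directional bias.

The ordinary reaches improve by 22°, which suggests that people are aiming roughly 19° further from the target early in the second exposure. Implicit adaptation tends to be greatest around the aiming direction, so this changes what a probe at the target picks up. But aiming further away should make that probe read lower, and the smaller target errors should, if anything, weaken learning. Neither readily explains a gain.

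The larger strategy has another consequence, though. Your measure depends on people abandoning their aim completely for one reach in five. If they occasionally miss the cue, or only partly let go, some strategy gets counted as implicit learning. Suppose implicit learning is identical in both exposures and the whole 22° is strategic. A carryover of just 14%, or about one missed cue in seven, then produces your 3°. Compliance need not even worsen, because there is simply more strategy to leak the second time. The effect could be reliable across forty people, and it would fade as aiming in the first exposure caught up. A faster implicit learning rate can also give an early advantage followed by convergence, so a better model fit would not separate these accounts.

I cannot tell from those means whether leakage is responsible, but the amount required is plausible enough that I would leave the learning rate fixed for now. Your next step is to run the two exposures with clamped cursor feedback that participants are told to ignore, always reaching straight for the target, so that there is no strategy to drop. Size that study to detect 3°, and let the rate increase only if the gain survives.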